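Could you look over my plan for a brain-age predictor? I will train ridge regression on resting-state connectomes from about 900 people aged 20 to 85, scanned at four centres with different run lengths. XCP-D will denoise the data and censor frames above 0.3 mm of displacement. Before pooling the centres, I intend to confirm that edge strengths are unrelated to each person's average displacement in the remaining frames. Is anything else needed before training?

The usual approach is to correlate edges with mean motion and accept the data if little turns up. Its flaw is that your mean omits every censored frame. Connectivity can pass that check while still varying with how many frames people lost. This happens at some sites with CONN, and whether it carries over to your XCP-D settings is something to measure. If older people lose more frames, your model could learn frame loss as a sign of age.

1. Tabulate each person's mean displacement over retained frames, number of censored frames and proportion retained.

2. Take the denoised connectomes that will enter the model. Within each centre, correlate every edge across people with each of the three measures.

3. Shuffle the participants repeatedly and recompute the correlations to get a null distribution for each measure. Calculate the area shared by the observed and null histograms, each scaled to an area of one. The usual target is above 95% on all three.

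4. Exclude anyone with corrupted images or failed normalisation. Also exclude anyone whose retained proportion is below Q1 − 3 × IQR, taking the quartiles from the whole dataset.

5. Repeat all three checks, as the gain from these exclusions could be different in your pipeline.

6. If a centre still fails, you can drop its lowest-retention participant, recheck and repeat for a few people. Record these removals separately. You will have selected for a passing score, so that score cannot vouch for the improvement. If failure persists, another denoising strategy might help, and would need the same checks.

7. Run the three checks on the combined sample. It can fail on proportion retained even when all four centres pass, and it is what your model will see.

Freeze the participant list and denoising settings at that point, and only then start training.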